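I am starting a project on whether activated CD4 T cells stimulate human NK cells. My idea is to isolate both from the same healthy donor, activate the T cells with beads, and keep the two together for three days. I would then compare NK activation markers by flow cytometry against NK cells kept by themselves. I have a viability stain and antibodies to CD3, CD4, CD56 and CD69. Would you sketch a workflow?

Add CFSE to your supplies, because the decisive step comes before the cells are combined. By day three, anywhere from about 5% to 40% of co-cultured NK cells stain for CD3, and many show low CD4, while still carrying their NK markers. Selecting CD3−CD4− cells would give you an incomplete population to compare with a nearly complete control.

On the first day, measure the purity of the NK isolate, as the dye will also mark any T cells in it. Treat all the NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and distribute them into control and mixed wells.

On the last day, pipette the clumps apart and stain. Gate singlets, then live cells, then CFSE-positive cells. Do not remove CD3-positive or CD4-dim events. Use CD4 only to flag events as bright as the T cells, which you should treat as suspected doublets or contaminants.

This clearly resolves the two cell types, although its effect on the activation figures has yet to be established. Read CD69 from that same dye gate in every condition.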